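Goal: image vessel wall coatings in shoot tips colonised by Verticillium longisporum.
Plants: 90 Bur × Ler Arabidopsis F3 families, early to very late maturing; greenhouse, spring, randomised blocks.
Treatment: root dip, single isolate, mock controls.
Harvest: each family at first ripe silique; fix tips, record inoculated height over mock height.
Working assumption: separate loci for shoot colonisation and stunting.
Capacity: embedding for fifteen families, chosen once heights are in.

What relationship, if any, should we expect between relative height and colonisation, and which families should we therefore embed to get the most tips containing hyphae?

A spore clinging to a dipped root germinates, crosses the cortex and enters the xylem. It is still a long way from a shoot tip. Verticillium longisporum tends to stay low in a vegetative host and spread upwards as the plant flowers and matures, so its prospects depend on the family's schedule.

What does it meet in an early family? The plant bolts soon after dipping and completes much of its elongation before the infection has had time to restrict growth. Vessels open into the inflorescence, the tissues begin to age, and conidia can ride upwards. That plant could stand nearly as tall as its mock while carrying hyphae at the tip.

In a very late family, the fungus spends weeks beneath a rosette. Water supply and hormone signalling are disturbed before the stem exists, and prolonged defence costs growth. The eventual stem may be badly stunted even if the fungus remains near its base. Choosing the shortest families could therefore fill the resin with clean tips.

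Would separate loci make the traits independent? Not if both also respond to maturation time, which segregates widely here. Dividing by mock height removes inherent stature but leaves the difference in exposure before bolting. Randomised blocks and a single isolate deal with bench position and strain variation, without touching that link.

Could the extra weeks let the fungus catch up in late families? That is the real risk to this argument, since harvesting at first ripe silique matches their stage and gives them longer infections. But their tips form late too, so much of that time is unavailable for colonising them, and a slowly developing host has longer to contain the fungus below.

I would expect relative height to correlate positively, though loosely, with colonisation. Embed fifteen early-maturing families with high relative height. Since a tall plant might also have resisted or escaped infection, first clear and stain a few spare fixed tips from each, replacing any family without hyphae with the next early, little-stunted one that has them.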